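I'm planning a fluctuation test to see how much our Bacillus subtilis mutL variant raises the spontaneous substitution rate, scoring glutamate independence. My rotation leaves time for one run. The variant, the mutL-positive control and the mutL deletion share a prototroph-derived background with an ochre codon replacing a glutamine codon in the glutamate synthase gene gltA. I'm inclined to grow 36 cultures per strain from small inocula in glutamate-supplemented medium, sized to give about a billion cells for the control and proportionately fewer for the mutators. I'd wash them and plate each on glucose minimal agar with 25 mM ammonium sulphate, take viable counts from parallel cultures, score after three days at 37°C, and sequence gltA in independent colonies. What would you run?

Your marker suits the question. Restoring glutamine from TAA to CAA takes a transition, the class of substitution that rises most when mismatch repair fails. Other sense codons and ochre suppressor tRNAs may also give colonies, but these are substitutions too, and your sequencing will separate changes at the codon from events elsewhere.

The main thing to consider is whether the plates offer another route to glutamate. Abundant ammonium could in principle let glutamate dehydrogenase bypass GltAB, as it would in E. coli. In B. subtilis, however, RocG and GudB work essentially in the degradative direction and have poor affinity for ammonium. Your glucose also represses rocG and favours gltAB expression, helping true revertants to grow. A bypass through aspartate would probably need more than one mutation, so I doubt it will contribute appreciably.

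The plated cells are themselves a possible food source, and residual growth could generate mutants after plating. Washing removes external glutamate, though, and the internal pool holds only a small part of the nitrogen needed for a doubling. Ochre readthrough should also be low. Some late colonies fed by lysis remain possible, but are unlikely to obscure a mutator effect at three days. During liquid growth, the supplement should largely remove any advantage to early revertants.

As for numbers, a rate of a few per ten billion divisions would give the control roughly ten events across 36 cultures, and more if suppressors contribute. That is only an order-of-magnitude guess, but it implies a usable estimate that resolves severalfold differences, though perhaps not twofold ones. Your smaller mutator cultures keep counts manageable, and the deletion shows what complete loss of function looks like.

I would run it as you have described, estimating rates by maximum likelihood and reporting the variant's fold increase with its confidence interval alongside the deletion's.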